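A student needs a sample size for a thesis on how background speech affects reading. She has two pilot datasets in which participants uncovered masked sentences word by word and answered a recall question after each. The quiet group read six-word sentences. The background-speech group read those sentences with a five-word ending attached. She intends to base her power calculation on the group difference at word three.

One pilot used six words per sentence, and the other used eleven.

**Can an ending affect word three?** Yes. Lengthening moving-window sentences can cut times on earlier, identical words by roughly a quarter, even with recall tested throughout.

**What happens to her calculation?** That speedup could conceal or reverse any slowing from speech, making the sample size misleading.

**What should she do?** She should randomize people to quiet or speech, use identical sentences, and plan from those data. The length estimate is too tentative to subtract as a correction.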